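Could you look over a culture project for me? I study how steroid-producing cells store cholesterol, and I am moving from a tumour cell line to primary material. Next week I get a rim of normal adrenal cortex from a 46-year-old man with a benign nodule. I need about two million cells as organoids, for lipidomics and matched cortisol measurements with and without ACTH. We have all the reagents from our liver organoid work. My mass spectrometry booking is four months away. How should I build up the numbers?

Grow them as free-floating aggregates, and leave the liver group's Matrigel in the freezer. In domes, adult adrenal cells tend to attach and spread, and most can disappear when you passage. Their organoids arise through self-assembly, which embedding probably prevents.

Make 24-well plates non-adhesive with 1.6% Pluronic F-127 in PBS, allowing two hours at room temperature and rinsing twice with PBS. Add roughly 30,000 freshly dissociated cells per well.

Use advanced DMEM/F-12 with B27, GlutaMAX, HEPES, antimicrobials, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632. Include, in ng/mL, WNT3A (200), R-spondin1 (500), EGF (50), FGF2 (50), FGF7 (25) and FGF10 (100). Change it every three days without aspirating the clusters.

Do not count on four months of growth. The organoids may still look healthy late on, but they multiply little beyond passage three. Set up as many wells as the digest allows, and track cells out divided by cells in. Run your ACTH experiment by that passage, then freeze the samples until your booking.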